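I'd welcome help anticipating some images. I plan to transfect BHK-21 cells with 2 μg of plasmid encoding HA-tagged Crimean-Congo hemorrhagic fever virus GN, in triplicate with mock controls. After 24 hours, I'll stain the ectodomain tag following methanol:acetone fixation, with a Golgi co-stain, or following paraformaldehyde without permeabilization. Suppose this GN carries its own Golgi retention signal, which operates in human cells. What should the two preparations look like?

You should see Golgi staining in the methanol:acetone preparation and little or no staining in the unpermeabilized one. The solvents open cellular membranes, letting antibody reach the HA tag inside the Golgi lumen, whereas intact cells expose only ectodomains that have reached the surface.

That expectation would fail if hamster cells did not recognize a signal that works in human cells. However, Golgi retention depends on membrane properties and sorting machinery that are well conserved among mammals, so the species difference is unlikely to matter. Very strong expression can exceed retention capacity, but at 24 hours this should mostly affect a few of the brightest cells.

Expect, then, a compact crescent or cluster of HA signal beside the nucleus after methanol:acetone, overlapping the Golgi marker, perhaps with faint ER staining from newly made protein. After paraformaldehyde alone, most cells should resemble the mocks, with no clear surface outline. Mock cells should show only background HA staining in both preparations.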